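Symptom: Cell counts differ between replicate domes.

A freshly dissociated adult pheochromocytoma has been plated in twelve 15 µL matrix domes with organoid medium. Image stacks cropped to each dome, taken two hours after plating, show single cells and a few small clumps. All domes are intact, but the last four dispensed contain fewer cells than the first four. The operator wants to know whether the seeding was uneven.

Cropped images can mislead in older pheochromocytoma cultures, because cells migrate out over days, organoids can appear outside from about two weeks, and the remaining cells later contract into a dense cluster. These images were taken two hours after plating, so none of that has had time to happen. The dome counts are the right measure. Count each stack with the same settings and plot the result against dispensing order. A steady decline points to uneven seeding, often from settling in the tube. Keep the suspension cold and remix it gently between domes.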